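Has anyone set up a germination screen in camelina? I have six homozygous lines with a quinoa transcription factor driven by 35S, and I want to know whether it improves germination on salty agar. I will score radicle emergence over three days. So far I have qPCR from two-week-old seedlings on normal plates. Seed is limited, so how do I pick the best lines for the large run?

Most people take the strongest expressers on normal plates, but that assumes the transcript persists on salt. Stress can alter both 35S activity and RNA stability, so your apparent winner might express little during the test and give a false negative.

Spend some seed on a pilot. Sow all six lines and wild type on normal agar and at your intended salt concentration, with at least three independent pools apiece. Extract RNA at 48–72 hours. Since salt delays development, consider also comparing stage-matched seedlings after 24 hours of salt or mock treatment.

Using references that salt does not shift, calculate ΔCt = Ct(transgene) − mean Ct(references). **Pick the lines with the smallest ΔCt on salt.** Beside their germination scores, report retention = 2^−(salt ΔCt − control ΔCt), where one means no change.

If an isolated line loses more than replicate variation explains, replace it. If several do, a negative screen is inconclusive, and an unrelated reporter with the same promoter and terminator can help locate the cause. How common this is remains unknown, so measure before redesigning anything.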